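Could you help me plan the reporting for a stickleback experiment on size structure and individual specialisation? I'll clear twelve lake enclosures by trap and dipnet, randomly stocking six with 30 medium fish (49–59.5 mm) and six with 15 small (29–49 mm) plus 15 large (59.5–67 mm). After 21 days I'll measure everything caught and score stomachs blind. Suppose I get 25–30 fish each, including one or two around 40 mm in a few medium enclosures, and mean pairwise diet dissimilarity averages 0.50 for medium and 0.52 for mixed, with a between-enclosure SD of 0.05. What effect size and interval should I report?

The usual two-sample interval was developed for independent units with roughly normal errors and similar variances. Pairwise dissimilarities lack that independence because each fish contributes to many pairs. Enclosure means should have it, and averages near 0.5 with an SD of 0.05 are far from the bounds of the scale. The sample size is therefore six per treatment.

The method also assumes that each unit received its assigned treatment. Lake enclosures are harder to empty than tanks, and the 40 mm fish are probably residents that escaped clearance or later entrants. They could raise diet variation in medium enclosures and mask a difference. However, one or two among 28 fish take part in only about 7–14% of pairs. If those pairs were more dissimilar by a generous 0.10, the enclosure mean would rise by roughly 0.007–0.014. With half the medium enclosures affected, the treatment mean would rise by only 0.004–0.007. Moving the interval clear of zero would take a shift of about 0.045, requiring strays with almost wholly distinct diets, which the similar treatment means make implausible. The size contrast also survives, with a length SD of roughly 4–5 mm in affected enclosures against 12–13 mm in mixed ones.

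Taking 0.05 as the pooled within-treatment SD, the standard error of the difference is 0.05 × √(1/6 + 1/6), or 0.029. Multiplying by the t value of 2.23 for ten degrees of freedom gives a margin of 0.064.

The report should give a mixed-minus-medium difference of 0.02, with a 95% confidence interval of about −0.04 to 0.08, and a standardised difference of about 0.4 if wanted. Enclosures should be analysed as randomised, with the strays noted and their exclusion shown as a sensitivity check. The result shows no clear effect of size structure, while remaining compatible with a modest increase or a small decrease.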